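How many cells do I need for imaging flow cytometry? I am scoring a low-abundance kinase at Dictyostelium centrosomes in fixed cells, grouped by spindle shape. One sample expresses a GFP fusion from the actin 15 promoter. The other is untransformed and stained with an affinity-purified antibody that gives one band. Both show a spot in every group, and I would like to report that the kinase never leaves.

Most people would collect more cells, but that cannot remove either bias. Excess fusion can occupy centrosomes at the wrong time, while even a single-band antibody may recognize a similarly sized permanent component. Their agreement validates neither.

Insert mNeonGreen at the endogenous gene without adding a promoter, confirm by PCR, and check that the line is healthy. Film it with red tubulin from before mitosis through cytokinesis, scoring arrival and departure. If it is dim, use tandem mNeonGreen and leave expression alone. Until then, report native timing as unresolved.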